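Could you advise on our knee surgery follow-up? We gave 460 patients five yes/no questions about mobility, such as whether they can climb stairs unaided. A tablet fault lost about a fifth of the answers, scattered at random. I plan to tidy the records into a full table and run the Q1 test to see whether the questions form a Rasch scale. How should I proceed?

A quick analysis could condemn a sound scale. Entering each patient's likeliest answer to each lost question makes those entries fixed functions of the rest. Refitting cannot absorb this, so Q1 may reject a true model over half the time, even with random losses.

Leave the gaps and fit by marginal maximum likelihood, which inflates rejection far less. If you need a full table, estimate ability θ and difficulty δ, then draw "yes" with probability 1/(1 + exp(δ − θ)), only for patients with at least three answers. Cross-check fit on complete records.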